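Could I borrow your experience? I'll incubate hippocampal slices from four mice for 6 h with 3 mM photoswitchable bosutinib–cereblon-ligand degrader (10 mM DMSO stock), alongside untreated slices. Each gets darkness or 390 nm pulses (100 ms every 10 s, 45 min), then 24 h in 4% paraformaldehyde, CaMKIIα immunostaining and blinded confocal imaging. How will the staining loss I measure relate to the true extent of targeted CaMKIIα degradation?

If this experiment gave a convincing but wrong result, I would trace it back to the dilution. Making 3 mM from a 10 mM stock puts 30% DMSO in the bath, roughly 4 M, for six hours. Slices normally receive about 0.1% or less. That exposure would cause severe osmotic and membrane damage, and such a large, hydrophobic compound would probably precipitate as well. Targeted degradation needs living cells with ATP, ubiquitination and working proteasomes, and these slices are very unlikely to retain them.

Your controls would not identify the cause. Untreated slices receive no DMSO and would look healthy, while both treated groups could lose staining through protein leakage, proteolysis and structural collapse. That could easily pass for degradation with some dark activity. Even without the solvent damage, concentrations this high favour separate binary complexes with kinase and cereblon, suppressing the ternary complex needed for degradation.

As written, then, your staining loss will not measure targeted degradation. It will mostly reflect tissue damage, probably similar in light and dark, while true targeted degradation is likely to be near zero. Check whether 3 mM is a slip for 3 µM, which would give 0.03% DMSO. Use that low micromolar dose with matched vehicle slices in both light and darkness, confirm viability, and test whether a proteasome inhibitor or excess cereblon ligand prevents the loss. The light-dependent, preventable loss, measured at matched tissue depth, would then be a reasonable estimate of targeted degradation.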